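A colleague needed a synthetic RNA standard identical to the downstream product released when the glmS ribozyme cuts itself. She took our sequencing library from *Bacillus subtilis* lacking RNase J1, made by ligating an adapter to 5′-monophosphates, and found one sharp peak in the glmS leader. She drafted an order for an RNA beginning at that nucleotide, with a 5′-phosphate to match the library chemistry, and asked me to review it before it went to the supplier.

Start the standard two nucleotides further upstream, and give it a 5′-hydroxyl. The ribozyme leaves a hydroxyl end, which your adapter cannot join. In this strain, an unidentified activity then removes two nucleotides and exposes a monophosphate. Your library therefore shows almost nothing at the first nucleotide after the cut (+1) and a clear peak at +3, so the draft describes the trimmed product. Before ordering, treat some RNA with polynucleotide kinase and repeat the ligation. The original end should appear two nucleotides upstream of your peak.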